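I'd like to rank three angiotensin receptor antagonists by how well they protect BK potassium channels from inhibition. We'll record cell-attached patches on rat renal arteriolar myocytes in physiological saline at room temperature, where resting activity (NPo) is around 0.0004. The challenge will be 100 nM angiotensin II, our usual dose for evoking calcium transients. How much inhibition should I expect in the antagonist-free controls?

Your reference response is to be measured in a system that is almost idle. An influence can be invisible in one condition and strong in another, because it only shows when the process it controls is called upon. Plant biochemists meet this with expansin, a wall-loosening protein whose help to a cellulose-modifying enzyme can disappear at the enzyme's best pH, possibly because the enzyme needs no assistance there.

Your channels are called upon by calcium. At rest they offer hardly any openings to suppress, and when angiotensin II arrives, its calcium transient pushes them open while its inhibitory pathway pushes them shut. Expect no detectable inhibition in the controls, leaving good and useless antagonists looking alike.

Raise calcium before the challenge and keep it raised. With 1.8 mM CaCl2 in the bath, add 1 µM ionomycin, record a stable plateau for three to five minutes or longer, and then add angiotensin II with ionomycin still present. There is now activity to inhibit, and controls should lose most of it. Confirm by imaging that calcium rises no further. Avoid chelating the transient away, since the inhibition involves phospholipase A2 and may fail without calcium. Give each antagonist before the agonist, and measure the response against that cell's own antagonist-plus-ionomycin plateau.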